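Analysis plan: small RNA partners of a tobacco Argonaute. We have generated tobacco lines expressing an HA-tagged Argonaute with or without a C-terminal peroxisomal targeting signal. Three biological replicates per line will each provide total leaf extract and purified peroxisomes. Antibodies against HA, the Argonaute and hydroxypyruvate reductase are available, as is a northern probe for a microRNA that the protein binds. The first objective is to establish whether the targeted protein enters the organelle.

Import is usually scored by enrichment on an equally loaded immunoblot, but this can reject a working line. An HA fusion can deliver RNA efficiently and be plentiful in total extract, yet barely register in peroxisomes with either antibody. We will therefore score import as reproducible arrival of the microRNA only with the targeting signal, provided both lines contain it and marker recovery is comparable. Fusion blots will receive more peroxisomal protein than marker blots, with both amounts reported. Because precedent is limited to Arabidopsis, a loading series will set those amounts.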